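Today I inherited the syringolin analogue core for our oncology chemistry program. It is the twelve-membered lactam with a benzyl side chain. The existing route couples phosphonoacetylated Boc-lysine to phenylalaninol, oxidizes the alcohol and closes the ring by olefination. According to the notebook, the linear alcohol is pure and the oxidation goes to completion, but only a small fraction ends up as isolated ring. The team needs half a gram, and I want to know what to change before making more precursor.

Since the oxidation works, I suspect the chain itself, whose two secondary amides probably favor an extended shape. A removable 2,4-dimethoxybenzyl (Dmb) group should help, but which nitrogen gets it?

My instinct says the central amide, to fold the chain in the middle. Yet that nitrogen is attached to the aldehyde's α-carbon, and Dmb there can leave me with no ring at all. Hindrance probably outweighs the better folding, although that is unproven. Dmb belongs on the lysine ε-nitrogen, where I can expect most of the precursor to close.

So I will restart from Nα-Cbz-lysine, since Cbz also cyclizes better than Boc. Reductive amination comes first, using 1.3 equivalents of 2,4-dimethoxybenzaldehyde, NaBH₃CN and acetic acid in methanol at 40 °C overnight. Only then do I add the phosphonoacetyl group, using 2 equivalents of its imidazolide with Na₂CO₃ in aqueous dioxane. Phenylalaninol coupling and oxidation follow, then slow addition to zinc triflate, TMEDA and triethylamine in THF at about 5 mM. Before scaling up, I want the monomer mass and a vinyl coupling around 15 Hz.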